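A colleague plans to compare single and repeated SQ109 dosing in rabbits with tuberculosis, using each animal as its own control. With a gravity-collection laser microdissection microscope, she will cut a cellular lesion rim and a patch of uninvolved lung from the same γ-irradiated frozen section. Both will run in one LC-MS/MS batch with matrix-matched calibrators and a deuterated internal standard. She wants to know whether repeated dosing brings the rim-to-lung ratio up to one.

Each number in this design comes from drug that survives preparation and then leaves the section during extraction. Standards join only at that last stage, so they miss anything lost beforehand or left behind.

Sharing a slide does not make the shortfall cancel. Microdissected rims give roughly a tenth of the SQ109 concentration in homogenized whole cellular lesions, whereas uninvolved lung gives about two-fifths of its homogenate value. A ratio of one would appear as about 0.25, and she could wrongly conclude that lesions never catch up. Nobody has pinned down why, and fast dissection with optimized extraction, though worthwhile, leaves these gaps.

She should homogenize unirradiated, anatomically matched samples of both tissues from the same rabbits. A poor match could scale away a real rim difference. For each tissue, she should fit the homogenate-to-microdissection ratio and multiply her readings by it. Scaled values should track homogenates across animals and both schedules, which supports consistency without proving accuracy.

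I would approve the plan once it forms ratios only from separately scaled values.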